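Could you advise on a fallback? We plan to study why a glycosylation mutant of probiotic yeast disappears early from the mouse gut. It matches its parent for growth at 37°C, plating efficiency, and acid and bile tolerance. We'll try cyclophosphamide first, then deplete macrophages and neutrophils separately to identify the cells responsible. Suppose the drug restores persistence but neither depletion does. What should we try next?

The usual suspect would be damage by digestive fluids, but equal acid and bile tolerance argues against that. I'd look instead at the growth comparison, which samples one point in an environment that fluctuates. A gene needed only at the extremes will seem irrelevant at the average. In isolated colon, blocking the messenger substance P reduces nerve firing during prolonged, strong distension but not brief distension, probably because little is released in the short test.

Your untested extreme is the mouse's active phase, at nearly 38°C. That can cripple a glycosylation mutant that grows well at 37°C. Cyclophosphamide can cool mice by roughly 1°C, so you could be hunting an immune cell that isn't responsible.

This is unproven for your yeast, so compare parent, mutant and complemented strain from 36 to 39°C, in liquid and on agar, refining any drop in half-degrees. Then measure core temperatures through both phases and warm drug-treated mice to control values. Losing the rescue would support cooling. Keeping it would point to immunity or the drug's other gut effects.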